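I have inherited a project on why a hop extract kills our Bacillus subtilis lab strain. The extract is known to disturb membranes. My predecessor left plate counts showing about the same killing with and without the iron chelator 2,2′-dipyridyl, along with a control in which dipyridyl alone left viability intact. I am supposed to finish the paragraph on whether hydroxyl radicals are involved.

Before writing "no", I need evidence that dipyridyl removed radicals from cells exposed to the extract. The existing control cannot supply that. Dipyridyl can be harmless alone yet increase radical signal, DNA breaks and death alongside a membrane-active agent. In principle, that harm could hide protection. Evidence for this reversal is narrow, and other agents show ordinary rescue, so I must check in Bacillus.

I will cross solvent and extract with 0, 250 and 500 µM dipyridyl in three independent cultures. Every tube gets a plate count and flow cytometry with the radical probe hydroxyphenyl fluorescein (HPF), plus a no-dye control. At each dose, killing is log10(count without extract / count with extract).

The co-treated cells decide the matter. If signal and killing both drop, radicals may contribute. If the signal reaches baseline and killing remains, they are probably unnecessary. If it stays high or climbs, I have no answer.

HPF is imperfectly specific, so I will also compare killing and signal with and without oxygen, omitting the chelator and using medium that supports anaerobic growth. For now, my paragraph will say "unresolved".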